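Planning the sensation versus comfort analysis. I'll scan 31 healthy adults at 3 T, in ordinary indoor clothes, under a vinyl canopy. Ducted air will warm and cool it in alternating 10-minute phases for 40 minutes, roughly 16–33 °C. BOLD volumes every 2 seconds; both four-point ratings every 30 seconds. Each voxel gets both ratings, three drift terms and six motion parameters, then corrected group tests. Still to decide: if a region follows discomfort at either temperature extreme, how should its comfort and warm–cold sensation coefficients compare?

The comparison rests on the two ratings having different shapes. Sensation runs from cold to warm, whereas discomfort rises towards both ends, so it can peak twice in each 20-minute cycle. Clothing will slow and soften the swings, and 33 °C may initially feel pleasant after cooling. That could correlate the ratings, but they would have to be nearly redundant to defeat a joint fit. Moderate correlation widens the errors without moving a pure discomfort response onto sensation. Check each person's correlation and that some warm discomfort actually occurred.

The warm air could also alter breathing, and carbon dioxide changes of a few mmHg can produce BOLD shifts comparable to task effects. However, thermal hyperventilation generally needs core temperature to rise by roughly a degree, which ten minutes at up to 33 °C will not approach. The vinyl could trap exhaled gas if it covers the head, but the ducted flow should flush it. Small breathing changes with discomfort remain possible, though they would give a widespread grey matter pattern and are unlikely to explain a focal one. A respiratory trace or end-tidal recording would be a useful check.

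The air may also warm and cool the coil and nearby hardware, causing slow signal changes that three drift terms won't fully remove. These would follow temperature in one direction, loading mainly on sensation, and would be poor mimics of a response peaking at both extremes. The drift terms themselves may absorb some of the slow sensation cycle, but little of the faster discomfort pattern.

I would therefore expect a region following discomfort at either extreme to show a clear comfort coefficient and a sensation coefficient near zero. The comfort coefficient will be negative if higher scores mean more comfortable, and positive if they mean more uncomfortable. Keep both ratings in the model without orthogonalizing them, report the sensation estimate with its interval, and confirm that the signal rises during both warm and cold discomfort.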